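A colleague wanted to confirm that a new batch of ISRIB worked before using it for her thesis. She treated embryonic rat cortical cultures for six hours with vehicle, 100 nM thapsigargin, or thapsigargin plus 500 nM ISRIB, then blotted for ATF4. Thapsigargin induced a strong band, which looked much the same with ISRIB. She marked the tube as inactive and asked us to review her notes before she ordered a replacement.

The cells she tested were primary neurons, in which active ISRIB can leave ATF4 nearly intact while partly restoring protein synthesis. The same treatment suppresses ATF4 in HEK293 cells and in the culture's non-neuronal cells, but a strong band is expected from cortical lysate. Her blot cannot condemn the batch.

She should repeat the experiment with a fourth condition, thapsigargin plus 2 µM GSK2606414. This PERK inhibitor, unlike ISRIB, should strongly reduce neuronal ATF4, showing that the signal can be suppressed. HEK293 cells treated in parallel will test the ISRIB stock.

Most importantly, she should measure translation in individual neurons. After five hours of treatment, she should label for 30 minutes with 50 µM homopropargylglycine in methionine-free medium and detect it by click chemistry, including a cycloheximide control.

Because lysates mix cell types, she should also co-stain ATF4 and the neuronal marker MAP2 at about 6 and 24 hours, quantifying background-subtracted nuclear ATF4 separately in MAP2-positive and MAP2-negative cells. Blots for CHOP and heme oxygenase 1 will show whether the downstream response persists too.

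For each readout, the fraction reversed is (stressor − stressor with drug)/(stressor − vehicle). Partial reversal for translation with little reversal for neuronal ATF4 means that the drug is active but selective. Failure in HEK293 cells as well would give her a reason to replace it.

The evidence for this neuronal pattern is limited, its cause is unknown, and results differ among laboratories. She should let these measurements decide whether it holds in her cultures, and repeat them if she changes the stress dose or neuron type.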